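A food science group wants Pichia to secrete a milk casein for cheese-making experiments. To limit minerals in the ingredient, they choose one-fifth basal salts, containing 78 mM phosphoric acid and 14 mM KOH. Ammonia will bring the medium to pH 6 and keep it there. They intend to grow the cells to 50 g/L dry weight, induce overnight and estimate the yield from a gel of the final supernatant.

**Question 1. How much nitrogen does this culture start with?**

Ammonium in mM is approximately 1.1 × phosphoric acid − KOH, which gives about 70. That is enough for only around 12 g/L of dry cells. Further ammonia arrives when the pH falls, with no assurance that the reserve will hold.

**Question 2. What should the group change, and when?**

They should dissolve 5 to 6 g/L ammonium chloride in the medium before pH adjustment, adding about 100 mM ammonium. In unsupplemented dilute salts, proteolysis can set in suddenly and consume the entire product overnight. Nothing added the next morning will restore it.

**Question 3. How can they tell whether this is enough for casein?**

They should measure ammonium and keep supernatant for reducing gels every few hours once glycerol feeding begins, adding more supplement if ammonium heads toward zero. A band that grows and then fades reveals degradation, whereas a blank final lane could be mistaken for poor expression. The check matters because the dose comes from experience with a few related proteins, and nitrogen starvation is only the suspected trigger.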